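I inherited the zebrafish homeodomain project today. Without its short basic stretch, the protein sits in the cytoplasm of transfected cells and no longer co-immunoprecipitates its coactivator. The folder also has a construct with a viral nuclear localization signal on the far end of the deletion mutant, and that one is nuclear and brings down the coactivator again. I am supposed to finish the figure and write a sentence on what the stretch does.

A band appears when the proteins both meet and bind, and the added basic signal could have restored either step. It might replace my stretch in binding even from the far end, though that mechanism is unproven. For now, I must write "binding role unresolved."

I'll align the native stretch to the classical four-residue import core and change only position three, which importin tolerates, to alanine and separately to something milder, adding no signal. If a mutant stays nuclear by imaging but loses the coactivator, the stretch matters beyond import. Retained association would leave the question open.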